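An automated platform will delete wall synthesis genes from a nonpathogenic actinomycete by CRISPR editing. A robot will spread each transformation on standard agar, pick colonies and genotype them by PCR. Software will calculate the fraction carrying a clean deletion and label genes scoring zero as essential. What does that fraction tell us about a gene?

A zero could mislabel a dispensable gene. A deletion is counted only if it is both made and recovered:

Deletion fraction = edited cells × their recovery probability ÷ all colonies recovered.

Recovery can be zero for viable mutants. Walled *Kitasatospora viridifaciens* yields *murG* deletions on high-sucrose L-phase medium (LPMA), possibly through osmotic induction of a backup enzyme. Routine agar yields none, yet supports the established mutant normally.

Splitting one transformation holds the editing input constant and tests whether medium matters in your organism too. Program both standard agar and complete LPMA, include a dispensable-gene control, and compare PCR-confirmed fractions before assigning labels.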